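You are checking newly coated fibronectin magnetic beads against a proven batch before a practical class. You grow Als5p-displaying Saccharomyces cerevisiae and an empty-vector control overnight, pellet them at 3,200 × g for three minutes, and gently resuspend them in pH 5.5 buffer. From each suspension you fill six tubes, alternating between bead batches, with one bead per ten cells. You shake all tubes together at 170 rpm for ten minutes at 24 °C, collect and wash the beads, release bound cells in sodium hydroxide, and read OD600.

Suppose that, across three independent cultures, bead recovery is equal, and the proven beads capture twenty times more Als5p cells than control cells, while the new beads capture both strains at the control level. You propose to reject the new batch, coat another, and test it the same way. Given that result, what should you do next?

A low OD600 from the new beads means that few cells ended up in the sodium hydroxide, and poor binding is only one way for that to happen. Losing beads during the washes would lose their cells too, but recovery was equal. Weak Als5p display, an unsuitable buffer or rough washing could also leave little to read. Yet the proven beads gave a twentyfold difference with the same suspensions in the same run, so the cells could adhere and the procedure could detect it.

Could the comparison have flattered the proven batch? Als5p cells clump and settle, so tubes filled early might receive different numbers of cells from those filled late. Alternating the batches spreads that error across both, and I cannot see it favoring one so heavily in three independent cultures. Stray beads in the cuvette would scatter light, but they would raise the empty-vector reading as well. Clumps surviving the washes without attaching to anything would turn up with either batch.

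The new beads might instead have bound cells and failed to release them. However, both batches are meant to carry the same protein, and sodium hydroxide is a harsh, general way of disrupting protein binding. I have no reason to expect it to work on one batch and fail almost completely on the other. Even if it did, those beads would be useless to a class following this procedure.

That leaves the new beads themselves, most likely because they carry too little fibronectin or carry it in a form that Als5p cannot bind. My results do not distinguish these faults, but neither would make the batch usable, and investigating a single failed coating could easily take longer than repeating it.

I am confident that this batch is unfit for the practical, though less sure why. I will reject it, coat another, and test that against the proven beads in exactly the same way.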